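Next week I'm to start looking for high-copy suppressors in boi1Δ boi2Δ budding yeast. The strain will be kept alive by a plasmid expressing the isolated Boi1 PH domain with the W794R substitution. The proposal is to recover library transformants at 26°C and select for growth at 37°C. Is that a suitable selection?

W794R makes me pause, because the full-length protein with that change supports growth at 37°C despite being temperature sensitive. With that construct I'd need 35°C, and with an uncharacterized one I'd want intermediate plates first.

But I'm using the PH domain alone, and its W794R version fails at both 35°C and 37°C. Its profile is known, so a single restrictive temperature will do, whatever makes the constructs differ. I'll select at 37°C as proposed, with an empty-vector control alongside, and pick the colonies that grow.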